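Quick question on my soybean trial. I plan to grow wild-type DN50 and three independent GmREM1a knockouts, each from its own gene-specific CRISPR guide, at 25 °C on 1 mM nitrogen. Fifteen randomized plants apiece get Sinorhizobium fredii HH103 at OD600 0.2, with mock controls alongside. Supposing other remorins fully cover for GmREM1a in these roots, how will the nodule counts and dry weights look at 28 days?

Let's ask what this comparison relies on. Knockout nodulation assays were largely worked out in diploid models such as Medicago and Lotus. They assume a compatible symbiont, nitrogen low enough to permit nodulation, and mutants that differ from their parent mainly at one gene. Soybean is a normal host for HH103, and 1 mM nitrogen at 25 °C should allow good nodulation by 28 days.

Where soybean differs is its duplicated genome, which leaves many genes with a close partner. That makes compensation plausible, but it also raises the possibility that a guide cuts another remorin, or that regeneration introduces an unrelated change affecting nodules. To mimic a GmREM1a phenotype, such changes would have to push all three lines in the same direction. With three different gene-specific guides and independent lines, that is unlikely. A stray mutation would more probably give us one odd line, and sequencing the closest paralogue would check the most obvious candidate.

We might also wonder whether seed reserves and supplied nitrogen could hide a difference, since soybean seeds are much larger than those of the model legumes. They can soften differences in plant dry weight at four weeks, but they won't conceal a substantial loss of nodule number or nodule mass. The mocks show us how much growth occurs without fixation.

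With full compensation, then, we expect all three knockouts to match DN50 in nodule count, nodule dry weight and plant dry weight, within ordinary plant-to-plant scatter and with no shift shared across lines. Mock plants should have no nodules and will probably be paler and somewhat lighter, equally so across genotypes. We would conclude that GmREM1a is dispensable for these traits under these conditions. Showing that other remorins are the reason would take combined knockouts.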